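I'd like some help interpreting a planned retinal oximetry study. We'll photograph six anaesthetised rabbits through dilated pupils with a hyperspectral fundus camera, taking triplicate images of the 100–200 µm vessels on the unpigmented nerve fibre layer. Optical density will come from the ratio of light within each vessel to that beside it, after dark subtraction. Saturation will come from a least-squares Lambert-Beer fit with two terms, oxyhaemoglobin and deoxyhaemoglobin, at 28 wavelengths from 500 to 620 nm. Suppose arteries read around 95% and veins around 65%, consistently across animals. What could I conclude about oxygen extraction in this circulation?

Let's start with what the ratio removes. Illumination and transmission through the ocular media are nearly identical within and beside a vessel, so they largely cancel, and the unpigmented background spares us most melanin effects. Red cell scattering and stray light remain, and our two-term fit must assign them to haemoglobin. That bias would repeat across animals, so consistency cannot exclude it.

How large might it be? These vessels absorb strongly, so stray light tends to flatten oxyhaemoglobin's double peak, making arterial blood look more mixed and compressing the artery–vein gap. Severe flattening should give us implausibly low arterial readings, and 95% argues against that, although it does not calibrate the venous end. Wider veins could also carry a different bias from arteries. If we allow an illustrative ten-point venous error either way, extraction ranges from about 21% to 42%. To abolish it, we would need a 30-point differential error between similar vessels on the same background, which is unlikely with 28 wavelengths spanning distinctive haemoglobin features.

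We can therefore conclude that this circulation extracts substantial oxygen under anaesthesia, with a measured arteriovenous difference of about 30 points and an extraction fraction of 30/95, or roughly a third. We should report that as an approximate, model-based estimate, and refitting with offset and slope terms would show how much scattering moves it. It describes the territory served by the rabbit's retinal vessels, and converting it to oxygen consumption would require blood flow and haemoglobin concentration.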